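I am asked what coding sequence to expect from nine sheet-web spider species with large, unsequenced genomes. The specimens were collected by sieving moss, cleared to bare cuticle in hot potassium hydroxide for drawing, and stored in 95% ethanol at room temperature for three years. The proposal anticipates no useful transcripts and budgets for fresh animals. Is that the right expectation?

This looks like a signal being dismissed because of rough treatment, which is often premature. Membrane-bound fluorescent reporters in nematodes, after all, generally keep shining after a near-boiling dip. And whole spiders can yield thousands of genes after years in 95% ethanol, probably because dehydration preserves overlapping RNA fragments.

However, some readable piece has to remain physically in the specimen. Mine went through hot alkali, which dissolves soft tissue and hydrolyses RNA. The ethanol received empty cuticles, and it can't preserve what was already gone.

So I expect no usable transcriptome, just as the proposal says. I'll leave the cleared specimens as vouchers, without grinding any for a trial, and arrange to collect fresh spiders and freeze them for routine RNA sequencing.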